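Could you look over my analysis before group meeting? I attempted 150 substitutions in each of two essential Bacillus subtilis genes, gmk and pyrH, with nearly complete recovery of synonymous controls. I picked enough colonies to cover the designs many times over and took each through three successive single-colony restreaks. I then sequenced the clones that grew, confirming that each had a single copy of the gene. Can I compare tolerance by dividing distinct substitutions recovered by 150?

Yes, use that ratio. Presence overstates tolerance when pools are sequenced soon after editing, while defective variants are still disappearing at gene-specific rates. Those pools need further growth until losses level off.

Your clones have already formed colonies through three restreaks, each requiring roughly twenty generations or more. Leftover enzyme could not sustain that, so extra passaging is unnecessary.

Count each confirmed substitution once, divide by 150 for each gene, and compare the fractions. Report synonymous coverage beside them, and describe the result as tolerance for colony growth on your medium.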